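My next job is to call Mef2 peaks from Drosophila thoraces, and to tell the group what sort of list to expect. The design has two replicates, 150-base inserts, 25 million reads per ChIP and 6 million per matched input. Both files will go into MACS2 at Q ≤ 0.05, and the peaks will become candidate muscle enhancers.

I notice that my least well-measured library will define what counts as nothing. Whenever a blank comes out below a sample's real background, the gap gets credited to signal.

My blank is the input, which displaces the ChIP's own neighbourhood in MACS2's local estimate. In liver that can give severalfold more peaks, probably through underestimated background. The evidence is slight and flies may differ, but I should warn of a possibly swollen list, with enhancers that aren't worth cloning.

I can't assume that the input only cleans things up. I'll call with and without it at `--nomodel --extsize 150 -q 0.05`, and apply the blacklist to both. Then I'll examine the input-only peaks by themselves, for height above their ChIP flanks and Mef2 motifs over matched random regions. If they convince me, the input stays. If they're flat and motif-poor, I'll hand over the no-control list, minus sites with obvious input pileups.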